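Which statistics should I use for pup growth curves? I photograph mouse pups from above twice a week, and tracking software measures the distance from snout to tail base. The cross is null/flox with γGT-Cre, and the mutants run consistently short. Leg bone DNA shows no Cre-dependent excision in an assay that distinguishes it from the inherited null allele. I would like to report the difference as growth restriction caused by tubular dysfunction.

Most people would fit a mixed model and cite the negative leg as proof that Cre spared the skeleton. The flaw is that your camera mostly measures backbone, where γGT-Cre can recombine without any detectable excision in long bone. A malformed column looks like slow growth from overhead.

Before fitting anything, apply your assay to dissected spine from several pups. Search the earliest photographs for curled tails, and X-ray even the ordinary-looking animals for fused or wedge-shaped vertebrae. Give counts for each genotype. Your comparison group should be Cre-negative null/flox littermates, since they share the body-wide loss of one copy.

Measure tibias on those X-rays and analyze them separately. With a positive spine, your curves may mix local and renal effects. Short, excision-negative tibias plus disturbed minerals and hormones would support a systemic contribution, whereas a short, deformed trunk on normal legs would suggest a local problem.

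Nobody can predict your result from the sparse evidence available. To check the cause, see whether the shortening survives a switch to another proximal tubule driver that produces comparable dysfunction.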